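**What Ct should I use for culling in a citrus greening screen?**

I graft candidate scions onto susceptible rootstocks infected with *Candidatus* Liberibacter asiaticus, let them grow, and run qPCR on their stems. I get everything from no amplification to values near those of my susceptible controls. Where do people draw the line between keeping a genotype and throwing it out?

Most people first tighten the cutoff or sample farther from the graft. Neither is reliable. Your rootstock probably keeps sending bacteria up, and qPCR cannot tell living from dead. Even the tip occasionally matches a susceptible control although the leaves are negative and the wood transmits nothing.

Don't cull on any stem Ct. Confirm that the rootstocks are infected, then give candidates and controls three tests, starting with Ct up to 34 as positive and above 36 as negative. Retest anything between.

- Sample midribs and young flush repeatedly, preferably for two years.
- Put two 3–5 cm pieces of apical budwood on healthy sweet orange, tip-prune after three months, and check recipient leaves at 12 and 24 months.
- Afterward, cut the scion to 5 cm above the union and check new leaves at 30 days.

Cull for reproducible leaf infection or transmission resembling the controls. Keep whatever passes all three while controls become positive. The evidence comes from a few greenhouse-grown genotypes, so keep monitoring and verify your selections in the field.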